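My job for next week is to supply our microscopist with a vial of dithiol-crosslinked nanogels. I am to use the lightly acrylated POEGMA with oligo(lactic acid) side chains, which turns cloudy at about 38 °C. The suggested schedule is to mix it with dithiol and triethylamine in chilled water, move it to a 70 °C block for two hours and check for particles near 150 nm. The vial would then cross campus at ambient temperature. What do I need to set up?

I should dissolve all three ingredients in THF and drip them into water that is already hot. The suggested schedule would pass its size check, yet I would be delivering a polymer solution, because particles made that way dissolve as they cool. Those made from THF are also about 150 nm when hot, and they stay together at room temperature. Perhaps the reagents get caught in the precipitating polymer, or perhaps THF helps them react. I don't need to settle that to fill the order.

I'll put 0.5 mg of polymer into 1 mL of THF with a catalytic amount of triethylamine and 97 µL of a 0.97 g/L THF stock of 2,2′-(ethylenedioxy)diethanethiol. That comes to about 94 µg of dithiol. It looks like much more than one thiol per acrylate, but it is a working amount, so I'll start there without calling it optimal.

Next I'll bring 3 mL of pure water to 70 °C in the hood, with the vial vented. I won't use saline, since 0.15 M salt makes these particles about one and a half to four times bigger. With the stirrer running fast, I'll add the THF mixture in drops. The vial then stays at 70 °C for two hours, with the solvent evaporating over the first. A twin vial gets everything except the dithiol.

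Before delivery, I need light-scattering sizes and intensities for both vials in pure water, first at 70 °C, then at 25 °C, then hot again. The real batch should grow to almost three times its diameter and come back down, while the twin's scattering should fall away on cooling as its particles dissolve. When I see both, I'll tell the microscopist to expect clusters and carry the sample over.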